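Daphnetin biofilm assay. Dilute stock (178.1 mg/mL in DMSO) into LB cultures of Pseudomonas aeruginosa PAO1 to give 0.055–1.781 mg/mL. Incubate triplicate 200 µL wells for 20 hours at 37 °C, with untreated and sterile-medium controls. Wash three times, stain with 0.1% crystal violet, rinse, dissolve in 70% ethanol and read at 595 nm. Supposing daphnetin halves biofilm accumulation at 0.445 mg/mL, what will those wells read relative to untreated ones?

Those wells will read about half the absorbance of the untreated wells, once the sterile-medium blank is subtracted from both. For example, if untreated wells read 1.10 and the blank reads 0.10, the treated wells should read about 0.60.

Crystal violet binds attached cells and matrix, so the dye recovered in ethanol is approximately proportional to the biomass left after washing, within the reader's linear range. Dissolved daphnetin and unattached cells are removed by the three washes before staining.

The untreated wells contain no DMSO, which raises the question of whether the solvent contributes to the difference. Reaching 0.445 mg/mL from a 178.1 mg/mL stock is a 400-fold dilution, leaving 0.25% DMSO, or 0.5 µL in each well. PAO1 tolerates that level well, and any effect on its biofilm should be small beside a twofold change. The blank-corrected reading at 595 nm should therefore be close to 50% of the untreated value, with the usual scatter among triplicate wells.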